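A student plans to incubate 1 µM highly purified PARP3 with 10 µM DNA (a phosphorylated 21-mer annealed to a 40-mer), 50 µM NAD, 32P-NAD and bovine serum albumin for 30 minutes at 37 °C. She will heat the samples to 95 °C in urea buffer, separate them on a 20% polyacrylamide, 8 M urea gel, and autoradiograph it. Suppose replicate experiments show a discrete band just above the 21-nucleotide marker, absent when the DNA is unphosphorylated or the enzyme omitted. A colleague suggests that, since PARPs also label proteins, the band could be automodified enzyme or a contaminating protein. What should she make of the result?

PARP3 does modify itself, so some labelled protein is likely to be in the tube. The question is whether it could run at this position. PARP3 is about 60 kDa and albumin about 66 kDa, and without SDS neither has the dense negative charge of DNA. In a 20% urea gel they would remain in or near the well, far from a 21-mer of about 7 kDa. A contaminant would have to be a small, highly charged species that happened to run beside the oligonucleotide, which is implausible with highly purified enzyme.

Phosphorylated DNA can stimulate PARP3 automodification, so the phosphate requirement alone would not settle the matter, but the mobility does. One ADP-ribose adds about 540 Da and should place the 21-mer just above its marker, exactly where the discrete, enzyme-dependent band appears.

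She should conclude that PARP3 ADP-ribosylates the 21-mer in a reaction that requires its terminal phosphate. Labelled protein does not explain this band.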